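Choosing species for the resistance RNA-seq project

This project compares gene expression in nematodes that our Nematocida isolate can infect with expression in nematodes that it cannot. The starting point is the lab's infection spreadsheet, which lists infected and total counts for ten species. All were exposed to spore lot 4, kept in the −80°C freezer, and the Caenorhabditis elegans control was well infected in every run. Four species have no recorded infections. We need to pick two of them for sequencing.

Retest all four candidates with spores purified that same day before assigning any to the resistant group. Frozen spores can fail in a marginal host yet still infect C. elegans, so the spreadsheet could send a susceptible species into the wrong half of the comparison.

1. Keep the parasite in live worms and have larvae ready on purification day, because no safe storage time is known.
2. Purify, filter, count and plate without freezing. Filtering removes source worms and eggs that would confuse scoring.
3. Give two strains per species matching standard and higher doses, since susceptibility may be low or depend on strain. Add permissive and spore-free controls to reveal failed preparations and contamination.
4. Score meronts and spores after 72 hours at 23°C, and revisit negatives at 120 hours to catch slow infections.
5. Run about three rounds with new preparations, so that no choice rests on one batch.
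6. Choose among species that stay negative. Any infected only by fresh spores is weakly susceptible.

The storage effect is poorly documented, but retesting costs little beside sequencing the wrong animals.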